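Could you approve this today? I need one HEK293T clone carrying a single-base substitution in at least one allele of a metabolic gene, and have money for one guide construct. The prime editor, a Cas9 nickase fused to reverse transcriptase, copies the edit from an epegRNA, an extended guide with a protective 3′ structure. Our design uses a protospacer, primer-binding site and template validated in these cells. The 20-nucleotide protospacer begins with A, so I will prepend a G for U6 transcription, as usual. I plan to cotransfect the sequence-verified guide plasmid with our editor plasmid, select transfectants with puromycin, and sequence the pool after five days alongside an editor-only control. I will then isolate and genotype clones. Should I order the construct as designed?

The only apparent departure from your validated design is the added G, so the question is whether it causes trouble anywhere between transcription and the finished clone.

U6 will start on that G and produce a guide with a 21-nucleotide spacer. The extra base lies at the end farthest from the PAM, where ordinary Cas9 generally tolerates it, paired or not. Some high-fidelity variants are fussier, which is a known property of those enzymes, but nothing you describe suggests that you use one. Could it shift the nick and put the primer-binding site out of register? The nick is positioned from the PAM, so the same DNA end is released and anneals to the same site.

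Next, the transcript must reach its full length and survive. A run of Ts could terminate it early, but your spacer, primer-binding site and template already work in these cells, and a G creates no such run. The protective structure guards the 3′ extension against degradation. Pairing between the spacer and primer-binding site is inherent to these guides, and the added base lies outside the usual paired region. Reverse transcriptase then copies the template at the opposite end of the RNA, so the G is not written into the genome.

The resulting mismatch could be repaired back, but HEK293T cells are known to have weak mismatch repair, and the validated template has already faced it. Puromycin enriches for whichever plasmid carries resistance, and cotransfected cells usually take up both. Five days is a reasonable time to see editing, with your editor-only sample establishing the sequencing background.

Finally, the edited cells must grow into clones. A metabolic mutation could slow them, and the line's extra chromosome copies can make complete editing difficult. However, you need just one edited allele in one clone, and nothing here points to a dominant growth defect. Your pool result will show roughly how many clones to pick, and genotyping will identify the right one.

I am confident that this is a sound use of your money. Yes, order the construct as designed.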